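When cells build your signal for you, anything you add may change how much they build. Give yeast mating pheromone and a fluorescent reporter can accumulate whatever its promoter. Nobody knows the mechanism, but the increase can hide real repression of the gene you are studying.

Or destroy the gene-activating cofactors CBP and p300. Cells may then make more protein from an introduced gene, possibly disguising the fact that each molecule binds chromosomes less well. In both cases, a gain in quantity can cover a specific loss.

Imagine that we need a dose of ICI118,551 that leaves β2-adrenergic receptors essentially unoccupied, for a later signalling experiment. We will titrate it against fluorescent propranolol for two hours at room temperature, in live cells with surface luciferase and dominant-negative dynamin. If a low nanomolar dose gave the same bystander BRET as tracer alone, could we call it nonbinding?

Again the cells control a multiplier, this time surface receptor density, while the loss we seek is in tracer occupancy. The two could cancel, and we would declare an active dose inert.

Low concentrations of ICI118,551 do raise BRET under these conditions, possibly by recruiting receptors to the surface, which blocking dynamin cannot prevent. Our point might lie where that hump falls back through 100%. So run the whole series for two hours on ice, with 300 nM tracer, and read promptly. That restores a normal curve from which to estimate binding, remembering that affinity may differ when warm.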